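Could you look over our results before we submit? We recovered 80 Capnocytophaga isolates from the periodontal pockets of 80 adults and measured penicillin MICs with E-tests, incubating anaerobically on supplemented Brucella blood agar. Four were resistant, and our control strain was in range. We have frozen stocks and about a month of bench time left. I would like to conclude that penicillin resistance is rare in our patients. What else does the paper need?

Your conclusion rests on the 76 susceptible calls, so spend the month checking those. E-tests can underread penicillin MICs in anaerobically grown Capnocytophaga, even on your medium, and half or more of the resistance could be hidden. An in-range control does not rule this out. The size of the shortfall is poorly established, so you need to measure it in your own isolates.

1. Test all 80 by reference agar dilution. If that is too many, choose randomly among the 76 and add the four resistant isolates. Repeating those four alone cannot uncover anything you missed.

2. Prepare twofold penicillin dilutions spanning your breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Apply about 100,000 CFU per spot, alongside reference strains. Incubate anaerobically for 48 hours, and extend this only for poor growth on drug-free controls.

3. Interpret both sets of MICs with the same breakpoint. Look for at least 90% agreement within one dilution and at least 90% agreement in category. Say whether the mismatches lie just either side of the breakpoint.

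4. Divide the false-susceptible E-test results by the number of reference-resistant isolates. This very major error rate should be 3% or less. Using 80 as the denominator would disguise a serious failure.

5. Publish the reference rate. For a random subset, calculate p + (1 − p)q, with p the confirmed E-test-resistant fraction and q the share of retested susceptible isolates found resistant. If all four hold up, this is 0.05 + 0.95q.

If you cannot arrange agar dilution, a nitrocefin beta-lactamase test is a reasonable cross-check, though a negative does not exclude resistance. In that case, drop the word "rare" and write: "By gradient strip, 4 of 80 isolates were resistant (5%, 95% CI 2–12%). Strips can miss penicillin resistance in this genus, and susceptible results were unconfirmed, so the true frequency may be substantially higher."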